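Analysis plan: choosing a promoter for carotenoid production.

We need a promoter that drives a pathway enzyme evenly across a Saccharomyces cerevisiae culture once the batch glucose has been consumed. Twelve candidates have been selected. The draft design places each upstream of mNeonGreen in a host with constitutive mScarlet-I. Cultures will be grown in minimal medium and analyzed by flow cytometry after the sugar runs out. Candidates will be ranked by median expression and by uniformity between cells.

Glucose-exhausted yeast cultures can contain a strongly acidified subpopulation, in which mNeonGreen dims while mScarlet-I stays bright. Their commonly quoted pKa values are similar, but those reported in yeast are about 5.4 and 4.0, respectively. A perfectly uniform promoter could therefore give two green/red peaks and be wrongly rejected. Scaling to a control median cannot repair an error confined to some cells.

We will amend the design as follows.

1. Each candidate will drive mScarlet-I and be revalidated under a condition known to activate it.
2. After excluding doublets and budding cells, we will score each cell as red height divided by forward-scatter height (FSC-H), an approximate proxy for general expression.
3. Constitutive controls for both colors will undergo the same glucose exhaustion. Red must correlate with FSC-H, and red/FSC-H must remain unimodal.
4. Reporter strains will carry pHluorin2 and no mNeonGreen. About four and eight hours after exhaustion, we will fit two Gaussian components to its violet-excited/blue-excited emission ratio and compare scores between the groups, noting that they also differ in growth.

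Rankings will use only red/FSC-H.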